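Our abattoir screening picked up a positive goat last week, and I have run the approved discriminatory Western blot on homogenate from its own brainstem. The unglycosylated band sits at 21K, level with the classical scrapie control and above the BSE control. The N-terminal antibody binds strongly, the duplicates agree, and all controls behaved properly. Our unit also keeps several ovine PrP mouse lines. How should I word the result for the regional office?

Report it as classical scrapie by discriminatory blot. A 21K band needs extra caution when it comes from an inoculated rodent, because some recipients produce that pattern even from goat BSE. In that setting you would compare transmission in ARQ, VRQ and bovine PrP mice and type each brain. Your material came straight from the goat, so no rodent has influenced its pattern, and you used the test on the tissue it was designed for. Record the band position, antibody binding and control results, and submit the report through your normal procedure.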